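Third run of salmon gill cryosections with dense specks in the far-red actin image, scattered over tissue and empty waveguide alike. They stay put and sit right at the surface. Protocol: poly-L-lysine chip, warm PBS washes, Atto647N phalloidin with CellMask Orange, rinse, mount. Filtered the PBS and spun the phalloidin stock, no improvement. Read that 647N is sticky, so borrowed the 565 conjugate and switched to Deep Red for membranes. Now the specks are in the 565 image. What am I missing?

Most likely it's the pairing with CellMask, which both versions share. Co-staining can leave dense deposits of either phalloidin conjugate on the waveguide, right where the evanescent field is strongest. The mechanism is uncertain, so confirm it by comparing a phalloidin-only section with a co-stained one, on separate chips at identical settings. Coverslips may not reproduce it.

The fix is to put adjacent sections on separate chips. After your warm washes, stain one with phalloidin at about 1:100 and the other with CellMask at 1:2,000, each in PBS for 15 minutes at room temperature. Keep the chips humid, skip detergent to preserve the membrane stain, and wash twice for 5 minutes. Add Sytox Green to both (1:500, 10 minutes, then wash again) so you can match them by their nuclei. This lets you compare tissue structure, though not fine colocalization.

If you need both in one section, try CellMask, three washes, 1% BSA for 20 to 30 minutes, then phalloidin in BSA, but this may not prevent the specks. In existing images, exclude them as probable co-staining artifacts. Actin that follows the anatomy is still interpretable.

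If specks persist with phalloidin alone, try it on an uncoated surface to separate the coating from the stock. Dilute it fresh and spin that working solution for 10 minutes at top speed. Use fresh, filtered 0.01% poly-L-lysine, rinsed well before drying, and try a more water-soluble conjugate such as Alexa Fluor 568 phalloidin.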